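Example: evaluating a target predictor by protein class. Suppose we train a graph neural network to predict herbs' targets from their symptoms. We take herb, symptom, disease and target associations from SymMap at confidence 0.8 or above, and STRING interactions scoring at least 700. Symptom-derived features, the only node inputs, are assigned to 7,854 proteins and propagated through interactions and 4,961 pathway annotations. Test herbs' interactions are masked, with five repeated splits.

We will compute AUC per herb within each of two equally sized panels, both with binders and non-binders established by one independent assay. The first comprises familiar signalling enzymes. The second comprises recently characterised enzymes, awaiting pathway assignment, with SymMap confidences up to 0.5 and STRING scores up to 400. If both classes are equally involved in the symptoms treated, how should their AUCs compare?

The model can only score a protein using information that reaches it through the graph. Missing database links would matter little if they were scattered and left alternative routes, but here they remove every route to one class. The second panel's SymMap confidences, at most 0.5, fall below the 0.8 cutoff. Its STRING scores, at most 400, fall below 700, and it has no pathway assignments.

These enzymes are therefore isolated nodes with no symptom-derived signal. With no sequence or structural inputs to distinguish them, binders and non-binders receive the same score for a given herb. Their real involvement in the symptoms is invisible to the model, and repeating the splits cannot help. Testing this class meaningfully would require admitting weaker links or adding protein features.

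The familiar enzymes should score higher, to the extent that their recorded links predict binding, while the recently characterised panel should sit at chance, with an AUC of 0.5 from tied scores.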